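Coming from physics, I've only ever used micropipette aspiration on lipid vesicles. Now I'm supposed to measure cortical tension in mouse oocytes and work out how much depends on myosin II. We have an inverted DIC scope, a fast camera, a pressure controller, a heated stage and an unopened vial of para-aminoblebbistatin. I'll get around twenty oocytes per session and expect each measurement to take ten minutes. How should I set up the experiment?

Use your vesicle approach, but allow for viscous creep, and compare inhibitor with matched DMSO.

1. Use one meiotic stage, remove the zona with brief acid Tyrode's, and allow an hour's recovery.
2. Work in M2 under oil at 37°C, with a polished pipette of roughly 15 µm bore.
3. Zero the pressure, then step up until the tongue length equals the pipette radius. Calculate T = ΔP/[2(1/Rp − 1/Rc)], expecting order 1 nN/µm.
4. Aspirate consistently away from the spindle, whose cap differs mechanically.
5. Start with 100 µM inhibitor for 30 minutes in the dark, from frozen DMSO aliquots. Stagger treatments and alternate groups, since oocytes age over your three-hour session.

Repeat over at least three sessions. The fractional tension drop estimates myosin II's contribution, as a lower bound if inhibition is incomplete. Minutes of intense white light may inactivate the drug, so keep the lamp low. Your DIC illumination may be harmless, but check once that treated oocytes don't regain tension over ten minutes under it.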